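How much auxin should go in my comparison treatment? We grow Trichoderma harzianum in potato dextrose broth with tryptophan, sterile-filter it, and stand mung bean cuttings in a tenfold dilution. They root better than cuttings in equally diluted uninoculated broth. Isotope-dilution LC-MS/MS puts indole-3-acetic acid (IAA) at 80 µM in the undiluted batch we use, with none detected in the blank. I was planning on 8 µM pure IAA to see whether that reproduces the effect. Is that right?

Yes, 8 µM is the right match, since 80 µM divided by ten is what your cuttings receive.

Broth measurements become misleading when people use them to explain what a living fungus does on dilute plant medium. A good producer in broth may make no detectable IAA there, even with tryptophan, so that situation calls for testing both media. Your cuttings receive the very filtrate you measured, with the fungus removed. There is no second growth medium in which production could change. Your mass spectrometry also identifies the compound, which a bulk colour reaction would not.

Go ahead with three treatments: diluted filtrate, diluted uninoculated broth, and that same diluted broth containing 8 µM IAA. Match the pH and any solvent from the IAA stock, protect the solutions from light, and assign cuttings at random to several containers per treatment.

If the added IAA gives about the same rooting as the filtrate, that dose is sufficient to reproduce the effect. If it falls clearly short, other differences between the filtrate and the blank probably contribute.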